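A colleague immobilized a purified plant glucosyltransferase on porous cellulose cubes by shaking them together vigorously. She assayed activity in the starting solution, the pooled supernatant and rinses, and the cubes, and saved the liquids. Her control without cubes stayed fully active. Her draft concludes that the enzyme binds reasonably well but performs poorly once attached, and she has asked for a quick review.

Equating lost activity with bound enzyme is the usual first move, but shaking with cubes can also inactivate unbound enzyme, which her control cannot detect. Her yield could be roughly doubled and her effectiveness halved.

She should measure total protein in the saved starting (P₀) and pooled (P₁) liquids, blanking with buffer shaken with cubes and checking for precipitate. Yield is then (P₀ − P₁)/P₀, and effectiveness is cube activity divided by [(P₀ − P₁) × starting specific activity]. Until then, her yield is only an upper bound and her effectiveness a lower bound.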